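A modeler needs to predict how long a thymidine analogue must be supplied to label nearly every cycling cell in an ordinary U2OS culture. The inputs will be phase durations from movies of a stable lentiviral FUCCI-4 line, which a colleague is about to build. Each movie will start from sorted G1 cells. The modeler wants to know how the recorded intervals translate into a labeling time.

A cell just leaving S waits longest for label, so the required time is roughly G2 + M + G1. Each filmed interval equals its natural duration plus any delay from the reporter or cell selection, and those delays enter the sum.

Stable H1-Maroon1 can slow U2OS proliferation, so delete it before packaging and time phases with Geminin, SLBP and Cdt1. Evidence is sparse, so verify parental-like growth.

Cells brightest for both Cdt1 and SLBP are often quiescent or senescent, inflating apparent G1. Sort Geminin-low cells with moderate levels instead.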